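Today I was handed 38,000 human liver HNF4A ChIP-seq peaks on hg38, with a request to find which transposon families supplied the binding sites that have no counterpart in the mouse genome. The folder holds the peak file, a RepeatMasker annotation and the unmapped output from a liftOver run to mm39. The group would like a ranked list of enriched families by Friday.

The ranking depends on which peaks go into the foreground, and that unmapped file only tells me what one set of chains lacks. Alignment pipelines anchor and filter differently, so perhaps half of those peaks could align elsewhere. Leaving them in would mix shared sequence into my repeat counts. Lowering the threshold cannot recover a region absent from the chains.

I'll rerun liftOver with minMatch=0.1, then query all the peaks against the independently built Ensembl EPO mammalian alignment, on matching assemblies. EPO places a peak if at least one base pairs with a mouse base rather than a gap. Only peaks that fail both go into my foreground, labeled "not alignable by either method."

Before counting repeats, I'll tabulate both, liftOver only, EPO only and neither. The "half" rests on thin evidence, so I need my own count. Since a union also collects false alignments, I'll check that shared placements agree and inspect flanking gene order for some rescued peaks. Then I'll rank the families and see whether the order survives a stricter aligned-base requirement.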